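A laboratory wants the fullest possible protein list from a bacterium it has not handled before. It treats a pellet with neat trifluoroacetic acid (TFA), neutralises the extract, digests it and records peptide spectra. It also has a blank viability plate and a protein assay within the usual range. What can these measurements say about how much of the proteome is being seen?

For protein i, the peptide amount produced is roughly aᵢ × eᵢ × dᵢ, the product of abundance, extraction efficiency and digestion recovery. Identification requires the injected share to exceed a detection threshold.

The protein assay estimates only Σaᵢeᵢ. Abundant proteins dominate that sum, so many others can fall below threshold while it barely moves. The plate measures none of these terms, because cells can die without releasing their contents. Only identifications count the threshold crossings.

To isolate the preparation's effect, hold everything else fixed. Splitting one culture fixes abundance. Prepare three portions with TFA and three by bead-beating. Equal peptide loads and identical acquisition fix the threshold. Disable match-between-runs, which would lend identifications to the poorer extract. Compare fully cleaved peptides, replicate precision and

coverage = proteins with at least two peptides ÷ protein-coding genes.

Keep TFA if depth is comparable.

Recovery depends on the organism, so the verdict need not transfer. For *Staphylococcus aureus*, start with bead-beating, since 5 minutes in TFA at 55 °C can lose around two thirds of the peptides. That size rests on limited evidence, and incomplete wall disruption remains an unproven explanation.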